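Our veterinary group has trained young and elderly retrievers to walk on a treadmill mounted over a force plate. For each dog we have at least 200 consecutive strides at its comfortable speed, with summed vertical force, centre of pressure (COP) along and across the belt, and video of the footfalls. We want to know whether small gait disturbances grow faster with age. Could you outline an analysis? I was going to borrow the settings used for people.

Borrow the preprocessing, but choose the fitting window from your own curves. Even in healthy people, the rapid rise in log divergence lasts about 0.5–0.75 stride for vertical force, 1.5–2 strides for COP across the belt and longer for COP along it. The usual step or stride window can therefore reach one signal's plateau while catching only the beginning of another's rise. Rescaling by footfall period won't solve this, because human fore-aft COP repeats every step yet flattens last. Those timings are visual estimates and may not hold in dogs.

1. Mark strides using the same paw throughout. Keep 150 unfiltered strides per dog and spline-resample to 200 points per stride.
2. Delay-embed each channel separately. Take the delay from its first mutual information minimum, and check the dimension with false nearest neighbours. Five is typical in people.
3. Match every embedded point to its nearest neighbour in another cycle. Average the natural logs of their distances t strides later to obtain y(t).
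4. Plot y(t) until it flattens, leaving plenty of time for COP along the belt. Stopping early would underestimate the height on which the fit depends.
5. Calculate R = max(y) − y(0). Fit a line from the first crossing of y(0) + 0.1R to the first crossing of y(0) + 0.9R. Its slope is the exponent per stride.
6. Draw each line over its curve and confirm that it covers the rapid rise. If a long, slow climb makes up most of the height, this rule is unsuitable.
7. Repeat with slightly different thresholds and curve lengths, because fluctuations make slopes sensitive to their endpoints.
8. Compare ages with speed tested as a covariate, since older dogs may walk more slowly.

This gives you a consistent rule, though it has not been shown to be more reliable than fixed windows. Add conventional step or stride slopes when comparing with published values.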